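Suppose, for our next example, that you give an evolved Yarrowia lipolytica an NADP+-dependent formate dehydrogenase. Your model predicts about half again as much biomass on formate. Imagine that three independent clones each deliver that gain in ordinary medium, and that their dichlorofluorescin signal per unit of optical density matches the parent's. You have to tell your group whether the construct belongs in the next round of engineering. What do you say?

You may remember that an ordinary growth test can undersell this enzyme. In one evolved Yarrowia lineage on formate, oxidative stress masks the benefit, and the engineered cells pull ahead only when protected. That is why an active construct that seems to do nothing deserves a second comparison with its parent, with and without an antioxidant.

But look at what I gave you. These clones already make the biomass you predicted. And the dye, which reports reactive oxygen species, shows no rise over the parent. There is no missing gain to recover, and no sign of an added oxidative burden. An antioxidant experiment would not change your verdict, and you have no reason to start cloning protective genes.

Was the dye worth reading? Yes, because different laboratories find that boosting NADPH moves reactive oxygen in different directions. You check it in your own cells, and again when you combine modifications. For these clones, that check is already part of the example.

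So take the growth test at face value, and tell your group to keep the construct.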